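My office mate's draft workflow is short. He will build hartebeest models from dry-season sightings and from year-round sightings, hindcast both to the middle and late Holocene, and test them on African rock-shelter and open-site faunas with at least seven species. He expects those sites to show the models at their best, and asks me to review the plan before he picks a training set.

In these fossil data, removing species-poor sites shifts hartebeest scores while preserving differences among training datasets. His seven-species rule will lower specificity, AUC and the true skill statistic, contrary to his hopes, although presence-focused measures such as precision tend to improve. It is more useful as the last step of a robustness check. He should evaluate every fauna, then raise the minimum one species at a time to seven without altering predictions. I recommend reporting each step's scores and prevalence beside the unfiltered ones, and choosing the sightings dataset whose advantage lasts.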